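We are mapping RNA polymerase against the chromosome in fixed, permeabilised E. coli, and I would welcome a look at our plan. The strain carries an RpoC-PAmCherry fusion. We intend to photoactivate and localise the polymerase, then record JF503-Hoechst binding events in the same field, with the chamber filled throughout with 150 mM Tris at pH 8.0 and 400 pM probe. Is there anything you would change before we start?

Go ahead as planned. When Hoechst–rhodamine probes are imaged alone in fixed cells, plain PBS sacrifices photons, and a Tris buffer containing cysteamine is preferable. Your chamber also holds PAmCherry, however, which reducing buffers can impair. Thiol-free 150 mM Tris at pH 8.0 is therefore the right choice, and JF503-Hoechst works in it. Record the polymerase first, then take 10,000–15,000 DNA frames at 20–30 ms each. Raise the probe towards 800 pM only if spots stay well separated, and merge consecutive localisations before overlaying the channels.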